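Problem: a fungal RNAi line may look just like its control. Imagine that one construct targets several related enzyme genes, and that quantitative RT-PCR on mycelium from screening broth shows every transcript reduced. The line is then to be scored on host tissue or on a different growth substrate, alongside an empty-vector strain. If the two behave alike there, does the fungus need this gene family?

Reporting the family as dispensable would treat genes as silenced where you never measured them. In Botrytis cinerea, two of five xylanase genes silenced in tomato-extract culture exceed wild-type expression in tomato leaves. Two also stay near wild-type levels on xylan, so escape needs no host. Multi-gene silencing varies with conditions or life stage in Magnaporthe oryzae and Cladosporium fulvum too. Other fungi remain an open question and need the same check.

Diagnosis: Grow one or two lines and the control in both settings, with at least three biological replicates. Harvest at scoring time, and earlier too for a phenotype that develops in stages. Use primers outside the construct's fragments and stable, fungus-specific references. For each target, ΔCq is its quantification cycle minus the reference mean. Subtract the control's ΔCq for that setting and time to get ΔΔCq. Relative expression is 2^(−ΔΔCq) at efficiencies near 100%. Never average targets.

Action: If all stay low, confirm this in independent final lines and assay enzyme activity where feasible. If any escapes, withhold the conclusion, try another fragment or a deletion, and remeasure every target.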